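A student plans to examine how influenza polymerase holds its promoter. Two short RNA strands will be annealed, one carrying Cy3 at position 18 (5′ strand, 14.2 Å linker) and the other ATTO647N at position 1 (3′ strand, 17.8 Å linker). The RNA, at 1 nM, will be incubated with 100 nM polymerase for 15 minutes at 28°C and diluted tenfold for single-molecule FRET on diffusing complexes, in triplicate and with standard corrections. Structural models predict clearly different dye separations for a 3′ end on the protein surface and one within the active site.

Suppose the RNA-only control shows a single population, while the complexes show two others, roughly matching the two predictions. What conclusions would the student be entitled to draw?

I'd first ask whether both new populations are really bound RNA. After dilution there is about 0.1 nM RNA and 10 nM polymerase, which should keep this tightly binding promoter mostly occupied. More directly, both peaks differ from the RNA-only peak, so leftover free duplex explains neither.

Next I wonder whether a dye confined in the active site could change FRET through its orientation. The acceptor might well lose some freedom there, but the donor sits on a long linker at the far end of the other strand. If the donor rotates freely, even a completely fixed acceptor limits the orientation factor to between 1/3 and 4/3, against the usual 2/3. Since distance depends on the sixth root, that gives an error of about 12% at most, and partial mobility gives less. That could blur a fine distance comparison. To mimic two clearly separated predictions, though, it would probably take strong restriction of both dyes, in orientations that happened to match the models. I think that unlikely, and anisotropy measurements would check it.

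Cy3 can also brighten near protein, which standard corrections may not fully capture for each state. I'd expect a modest peak shift from that, too small to undo an approximate match to well-separated predictions.

So I'd let the student conclude that the polymerase-bound promoter adopts at least two conformations under these conditions, consistent with a 3′ end on the surface and a 3′ end in the active site. Resolved peaks suggest that the states last at least about the millisecond needed to cross the focus, and their areas give approximate proportions. The locations remain model-supported assignments, since one dye pair cannot fix a position uniquely, and these data alone do not establish interconversion or catalytic activity.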